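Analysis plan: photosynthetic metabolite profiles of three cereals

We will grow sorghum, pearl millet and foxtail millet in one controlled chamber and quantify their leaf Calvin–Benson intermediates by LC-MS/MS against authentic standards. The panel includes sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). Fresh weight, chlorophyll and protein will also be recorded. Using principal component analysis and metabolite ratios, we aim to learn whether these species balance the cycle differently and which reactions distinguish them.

Our first priority is to establish how much measured SBP belongs to the cycle. In maize and cassava, half or more can remain unlabelled in ¹³CO₂, reflecting either a separate pool or a compound with the same retention, mass and fragments. Standards cannot expose either. If our cereals share this trait, they could separate on a signal unrelated to carbon fixation. We will therefore test each genotype and borrow no correction factors.

1. Leaves will receive humidified air with ¹³CO₂ at ambient concentration, under growth light and temperature. We will freeze-clamp them without shading at intervals from ten seconds to sixty minutes and collect unlabelled controls.

2. We will measure all isotopologues across the panel and correct for natural abundance. Enrichment is E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons and n is the carbon number.

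3. Most intermediates should reach at least 75–80%. Where SBP keeps pace, we will use its total. A low SBP plateau beside well-labelled S7P will trigger correction. Poor labelling throughout will prompt checks of gas delivery and photosynthesis.

4. Active fractions will be estimated as f ≈ 1 − m₀ at the plateau and checked against E divided by the enrichment of well-labelled intermediates. We will report both total SBP:S7P and (SBP × f_SBP)/(S7P × f_S7P). The latter is a reasoned estimate that assumes complete turnover of the active pool and no labelling of the remainder.

5. Profiles will come from leaves harvested under comparably limiting light. We will express them per fresh weight, chlorophyll and protein, and as carbon share (amount times carbon number, divided by the sum of those products). No normalisation repairs SBP:S7P.

6. Every profile analysis will run with and without SBP, and we will claim only species differences that appear both ways.

Claims about flux control would require separate measurements of assimilation after altering SBPase activity.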